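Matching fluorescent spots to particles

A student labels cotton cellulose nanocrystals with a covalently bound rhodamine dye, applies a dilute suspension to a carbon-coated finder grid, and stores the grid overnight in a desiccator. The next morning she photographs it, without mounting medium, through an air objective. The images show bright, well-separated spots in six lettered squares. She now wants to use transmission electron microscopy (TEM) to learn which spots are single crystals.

She should take the grid directly to TEM, find the six squares, confirm the patterns of neighboring spots, and count the crystals at each. Such matching fails when fluorescence is recorded wet and subsequent drying moves and clumps the crystals. That sequence calls for depositing them in about 1% gelatin to hold them still. Her grid, however, had already dried before she photographed it, and the dye remained bright. Any rearrangement was over before the first image, so ordinary relocation by landmarks is sufficient and gelatin is unnecessary.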